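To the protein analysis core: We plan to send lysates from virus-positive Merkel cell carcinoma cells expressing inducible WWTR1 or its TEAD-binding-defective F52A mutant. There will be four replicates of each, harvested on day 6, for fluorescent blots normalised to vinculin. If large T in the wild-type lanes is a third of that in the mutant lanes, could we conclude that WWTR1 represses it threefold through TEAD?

Thanks for sending the design. Your reference lanes will contain a protein with one binding surface spoiled and the rest available. Such a protein can still engage or obstruct partners, so its effect may differ from that of having none. In the enzyme DTX2, point mutations in the recognition domains impair substrate modification, although deleting those domains leaves it working. The damaged parts possibly get in the way.

F52A is your damaged part, and cells without WWTR1 are the equivalent of the deletion. In this cancer, F52A can raise large T while wild type lowers it. The cause is unknown, and the evidence comes mainly from one line. Your threefold gap could therefore be, say, a halving combined with a 1.5-fold rise, and you would overstate the repression.

Please add an inducible GFP line in the same vector, and send induced and uninduced cultures of all three. We will calculate log2(induced/uninduced) for each, then report wild type minus GFP and mutant minus GFP separately, with two-sided tests. If the first is negative and the second is zero or positive, you have support for TEAD-dependent repression. Quote its size from the first alone.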